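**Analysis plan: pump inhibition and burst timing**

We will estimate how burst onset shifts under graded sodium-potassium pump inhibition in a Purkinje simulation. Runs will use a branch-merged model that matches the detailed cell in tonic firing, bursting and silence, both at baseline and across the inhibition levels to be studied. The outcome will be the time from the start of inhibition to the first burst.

We will use the merged model unchanged, because it agrees with the detailed cell in every mode and perturbation this analysis covers. Heavy merging shortens dendrites and can remove Purkinje tonic firing, in which case a long, thin active coupler and refitted potassium accumulation are called for. Here a coupler would have nothing to restore. For each inhibition level, we will start from the same point in the cycle, lower pump density by the specified fraction, and record the first burst. We will report that latency against fractional inhibition.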